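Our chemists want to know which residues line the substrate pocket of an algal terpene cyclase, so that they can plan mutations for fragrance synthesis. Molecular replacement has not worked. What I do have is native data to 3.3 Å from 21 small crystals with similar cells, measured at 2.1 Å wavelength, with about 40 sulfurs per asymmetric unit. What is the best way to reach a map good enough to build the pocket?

That map depends on finding the sulfurs, which can hinge on your merging software. Combine all 21 consistently indexed, unmerged sets in phenix.scale_and_merge without averaging Friedel mates, then proceed to SHELXC, SHELXD and density modification. Local scaling and anomalous weighting help preserve the 1% differences that ordinary AIMLESS processing can lose amid scaling errors. Do this before dropping crystals or booking beam time. If you still need data, aim for multiplicity of a few hundred and I/σ well beyond 100. This advice derives from one protein, so check a second merge too.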